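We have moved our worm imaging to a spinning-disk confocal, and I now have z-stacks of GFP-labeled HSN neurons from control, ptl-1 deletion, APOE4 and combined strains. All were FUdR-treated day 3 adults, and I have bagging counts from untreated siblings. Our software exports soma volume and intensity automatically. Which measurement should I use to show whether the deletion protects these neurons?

These images arise as APOE4 axons, mostly normal at L4, acquire bends during adulthood that resemble guidance errors. Deleting ptl-1 alone makes somas look larger and dimmer, confounding both exports.

Instead, follow each axon from soma to vulval muscles. Accept a direct ventral run or an anterior run with one ventral turn. Count the fraction with extra right angles, 45° stretches or anterior hooks. Evidence comes from one laboratory's epifluorescence work, so check that your fractions track sibling bagging. Tally blebbing, beading and loss separately, confirming loss without GFP.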